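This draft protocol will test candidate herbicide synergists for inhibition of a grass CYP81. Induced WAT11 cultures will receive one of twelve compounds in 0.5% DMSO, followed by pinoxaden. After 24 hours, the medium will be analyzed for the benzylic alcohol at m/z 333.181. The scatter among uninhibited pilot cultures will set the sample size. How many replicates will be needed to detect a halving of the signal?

Any power calculation presumes that the signal tracks the reaction, and this signal belongs to an intermediate measured late. When an intermediate is steadily drawn off, it can sit near zero whether its production is fast or slow.

Pinoxaden's alcohol is such a case. After a day with CYP81-expressing yeast, expect the carboxylic acid and no detectable alcohol, notwithstanding the cells' aldehyde reductases. Inhibited and uninhibited cultures would look alike, and the pilot would measure only baseline noise. No number of replicates would repair that, so settle the readout first.

1. Run triplicate uninhibited and empty-vector cultures, monitoring the acid at 347.160 alongside 331.165 and 333.181.
2. Verify the acid by fragmentation, and check that half its signal would still be measurable above background.
3. If there is no product, assay microsomes before abandoning the enzyme. Each format can overlook activity seen in the other.
4. Calculate replication from the scatter in the acid signal, adding pilot cultures to firm up the estimate.
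5. Treat hits as provisional, since host enzymes may help to make the acid. Check whether alcohol or aldehyde builds up as the acid falls, which would suggest that a later step is blocked.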